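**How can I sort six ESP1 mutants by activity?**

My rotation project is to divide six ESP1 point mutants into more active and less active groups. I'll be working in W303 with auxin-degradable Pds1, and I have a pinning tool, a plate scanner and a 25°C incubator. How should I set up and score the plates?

**Best answer:** First calibrate the strain with centromeric wild-type ESP1 versus empty vector. Grow both under selection and pin ten-fold dilutions with and without 500 µM indole-3-acetic acid. Under your conditions, depleted cells suffer from excess separase activity, so treating them as nulls short of separase would swap your groups.

If the extra copy rescues or does nothing, don't use the following rule. If it impairs growth only on auxin, compare each mutant with wild-type ESP1 in that background, scoring better growers as probably less active and worse growers as probably more active.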